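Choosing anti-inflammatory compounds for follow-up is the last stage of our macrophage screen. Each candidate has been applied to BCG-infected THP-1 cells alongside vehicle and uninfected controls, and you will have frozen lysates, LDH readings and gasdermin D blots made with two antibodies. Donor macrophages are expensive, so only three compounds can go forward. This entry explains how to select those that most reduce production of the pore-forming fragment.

The shortlist depends on which band you measure. THP-1 cells carrying mycobacteria can show two gasdermin D bands near 30 kDa, only the upper of which matches the pore-forming fragment. Both antibodies may recognize the pair. If the bands start out equal, a compound that removes only the matching one looks just 50% effective and ties with a compound that removes only its neighbor.

1. Prepare a benchmark lysate to locate the right fragment. Stimulate differentiated THP-1 cells with LPS at 100 ng/mL for four hours and then nigericin at 20 µM for 30 minutes.

2. Rerun the candidates with benchmark, vehicle and time-matched uninfected lanes on each 12% Bis-Tris gel. Load 20 µg, run far and expose lightly, since the gap is only 1–2 kDa.

3. Score only the band that travels with the benchmark. Treatment might leave either band standing alone, so resolve doubts by loading sample and benchmark together.

4. Calculate R = matching band/actin, then rank compounds by percent reduction, 100 × (1 − R with compound/R with vehicle). Express induction as infected R/uninfected R only when the uninfected band exceeds background. Tabulate the other band as unassigned, because its activity has not been established.

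5. Confirm comparable bacterial uptake, since lighter infection could mimic inhibition. Include M. smegmatis before describing an effect as related to virulence, because nonpathogens can induce both bands.

6. Judge protection from death separately, as cleavage need not be what kills these cells. Measure LDH after gasdermin D knockout or inhibition, and verify that the inhibitor still stops LPS plus nigericin killing after an equally long incubation.

7. Pilot the donor macrophages with their own benchmark before committing the shortlist. The limited evidence for two bands comes from THP-1 cells, and infected primary macrophages may show no detectable cleavage.

If properly resolved lanes contain only the aligned band, standard densitometry is enough for ranking.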